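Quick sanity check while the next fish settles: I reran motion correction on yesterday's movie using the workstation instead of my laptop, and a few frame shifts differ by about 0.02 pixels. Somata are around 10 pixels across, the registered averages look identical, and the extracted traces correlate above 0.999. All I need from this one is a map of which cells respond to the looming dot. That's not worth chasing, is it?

No, it's not worth chasing. A shift of 0.02 pixels is 0.2% of a soma's width, and differences that small are expected when machines use different numerical libraries or hardware. With traces correlating above 0.999, your looming map should be the same, apart from perhaps a cell sitting right on the response threshold.

Keep either output, note which machine and software version produced it, and carry on with the next fish.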